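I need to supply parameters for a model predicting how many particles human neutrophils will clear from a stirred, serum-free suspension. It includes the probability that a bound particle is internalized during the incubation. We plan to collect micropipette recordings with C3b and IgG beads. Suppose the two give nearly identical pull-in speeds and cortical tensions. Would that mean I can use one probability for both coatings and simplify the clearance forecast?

No, because I would be using a description of how engulfment proceeds to set how often it occurs. Neutrophils handle these coatings with similar mechanics by pipette, yet in suspension most associated IgG beads end up inside while more of the C3b beads remain on the surface. If our beads behave that way, a shared value would overstate C3b clearance relative to IgG. Firm pipette contact might push cells into engulfing, but coating dose, other conditions or simply the different readouts could also account for the contrast.

So I need suspension data. I will coat Atto647-oligonucleotide beads to matching opsonin densities and shake them with cells, ten per cell, at 37°C for 25 minutes. Each sample then goes on ice and is split between buffer and 1 µM final complementary quencher. Ten minutes later I will fix them for cytometry, checking that quenched free beads are dark.

The quenched mean divided by the buffer mean, after subtracting background from each, estimates the share internalized over that interval. I will calculate it donor by donor and give each coating its own parameter.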